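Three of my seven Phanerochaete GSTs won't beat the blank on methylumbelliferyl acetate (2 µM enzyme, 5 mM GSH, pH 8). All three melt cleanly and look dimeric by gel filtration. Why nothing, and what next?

The GSH itself may be suppressing them. Some fungal class A GSTs cleave this ester slowly without GSH and look inactive with it, probably because the two binding sites overlap. With clean melts, dimers and four working relatives, I wouldn't remake them.

Rerun all seven with and without GSH, each condition with its own blank, using 2 µM enzyme and 200 µM ester for an hour. A net rate that scales with protein counts in either condition. Trace host esterase can mimic slow turnover, so test a mock purification and check that product exceeds the enzyme concentration.

The next possibility is weak activity hidden by the blank, because 5 mM GSH at pH 8 cleaves the ester by itself. Titrate GSH to distinguish this from suppression, and try pH 7 with 1 mM GSH and 2, 5 and 10 µM enzyme, using matched storage buffer blanks and an active isoform.

They may also simply not accept this ester. Check their classes, since those with a catalytic cysteine generally favour thiol transfer or deglutathionylation. Try 1 mM CDNB at pH 6.5, then hydroxyethyl disulfide and cumene hydroperoxide, both coupled to glutathione reductase and NADPH. Follow all three at 340 nm with GSH and no-enzyme blanks.

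Less likely, an active site cysteine is oxidised, which needn't affect folding. Treat with 5 mM DTT for 30 minutes, desalt and retest.

If everything is negative, repeat the melts with GSH or S-hexylglutathione, where an upward shift supports an intact binding site. Then report the ester activity as below your detection limit, and screen wood phenolics by thermal shift, since some GSTs mainly bind ligands.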